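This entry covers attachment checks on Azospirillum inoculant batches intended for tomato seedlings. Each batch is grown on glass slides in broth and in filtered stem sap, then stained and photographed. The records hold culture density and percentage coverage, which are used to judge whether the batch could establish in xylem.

1. Before rejecting a batch, test a vessel-like surface, because bare glass can hide attachment in sap despite adequate growth.
2. Mix 20 mg/mL carboxymethyl cellulose–dopamine with 20 µL of 1 M NaOH per mL. Alkali helps dopamine anchor the polymer.
3. Cover slides overnight at 37°C, then rinse three times to remove loose material.
4. Compare coverage in sap with plain slides, since the benefit is unconfirmed for this organism.
5. Subtract matching sterile slides, as the layer itself may stain.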